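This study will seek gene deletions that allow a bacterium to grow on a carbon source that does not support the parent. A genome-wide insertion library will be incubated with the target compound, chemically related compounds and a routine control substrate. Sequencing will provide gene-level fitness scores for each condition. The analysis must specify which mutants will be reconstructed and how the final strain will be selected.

Fitness measures relative enrichment, so poor growers can score enormously when most mutants cannot grow. We will therefore test the top deletion against wild type on the target. If it grows poorly, we will add a deletion of another positively scoring regulator, chosen by neighboring catabolic genes and strong enrichment on a related substrate but not the control. Failure alone will not disqualify this partner. Such pairing gives robust growth in one Ralstonia strain on glutarate, though its generality is unknown. We will compare the double with both singles and wild type, and select on measured growth.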